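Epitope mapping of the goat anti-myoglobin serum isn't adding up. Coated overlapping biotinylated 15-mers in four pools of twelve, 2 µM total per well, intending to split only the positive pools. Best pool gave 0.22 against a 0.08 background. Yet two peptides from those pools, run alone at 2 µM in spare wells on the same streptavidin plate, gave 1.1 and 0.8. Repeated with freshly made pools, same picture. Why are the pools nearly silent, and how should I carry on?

The pools are most likely quiet because each peptide gets only a twelfth of the surface. At 2 µM you are normally well above the streptavidin's capacity, so inactive peptides take sites from reactive ones. Dividing your background-subtracted signals by twelve predicts readings of about 0.17 and 0.14, close to what you saw, though signals don't reliably scale or add. Sparse coating probably also leaves antibodies holding on by one arm, so they wash off even with peptide in excess, and adding more pool won't change the proportions. The loss varies and not every mixture shows it, so check with step 4.

I'd drop the pools, since you only have 48 peptides and can't trust a negative pool.

1. Coat every peptide individually at 2 µM, in duplicate across two plates. Include your two positives and no-peptide wells on each.
2. Keep the serum dilution and development time that gave 1.1 and 0.8, so the results are comparable.
3. Run a matching set with preimmune or normal goat serum, and check hits with conjugate alone. Your two positives need these controls too. If background is troublesome, try fish gelatin as the blocker, because anti-goat conjugates can recognize bovine IgG in milk and some BSA.
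4. In spare wells, mix each positive 1:11 with an irrelevant biotinylated peptide and compare it with its original pool. Similar readings confirm dilution. If the pool is much lower, suspect a member that loads preferentially, aggregates or carries free biotin. Individual coating stops it affecting the others.
5. Titrate the serum on the hits, then confirm them by preincubating it with soluble myoglobin or unbiotinylated peptide. Adjacent positives suggest an epitope in their shared stretch.

If serum is scarce, screen in single wells on one plate and repeat only the hits. Pools of three are a fallback, provided your known positives remain clear at that share, but even then weak epitopes can vanish. Judge each pool against its own normal serum reading, and treat negative pools as unresolved.

Include whole myoglobin on an ordinary binding plate as well. A strong response with few peptide hits would be unsurprising, since 15-mers miss most conformational epitopes.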